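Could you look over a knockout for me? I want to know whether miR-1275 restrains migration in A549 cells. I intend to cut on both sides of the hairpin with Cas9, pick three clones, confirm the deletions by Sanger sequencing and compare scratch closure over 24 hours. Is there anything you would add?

Add RT-qPCR for mature miR-1275, with a spike-in, on parental cells, clones lacking every allele and a target-free blank. Your microRNA and miR-4466 match both chromosome 6 and transcribed ribosomal repeats that hg38 mostly omits, so genotyping could miss a source. Search the complete hs1 assembly, treating hits as possibilities only. Reports conflict between groups, and in MCF-7 the annotated deletion does wipe out miR-1275's RT-qPCR signal.

If substantial signal survives, sequence small RNAs before calling anything null. If it drops from clearly positive to blank, start your scratch assays.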